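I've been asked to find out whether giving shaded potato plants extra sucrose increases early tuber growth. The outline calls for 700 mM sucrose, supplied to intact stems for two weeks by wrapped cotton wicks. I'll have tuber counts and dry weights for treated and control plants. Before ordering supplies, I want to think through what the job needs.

That concentration makes me wary of the cotton. In 'Radrazz' rose, at around 18°C and 70% humidity, evaporation causes sugar feeds of 300 mM and higher to crystallize along protected wicks. I can't assume the same cutoff for potato, but if tuber weights didn't change, I would wonder whether I had really fed the plants.

I'll begin with a few plants on 700 mM wicks and a few on 200 mM, for the whole two weeks. Then I'll take off the wrapping and look along every wick. That only tells me whether crystals form. It won't explain them or measure uptake. If there are none, the wicks stay.

If there are crystals, I'll use the rachis, the stalk running down the middle of a compound leaf. I'll prop a 1.5 mL reservoir by the chosen leaf, remove everything but the two leaflets next to the stem, and dip the cut tip immediately. I'll refill to keep it covered, then cut away 0.5 cm after a week and dip it again. Mannitol controls must share the route, at 300 mM by rachis or 100 mM by wick, though neither matches my feed osmotically.

Is the rachis sure to work? No. It gets 600 mM sucrose into rose stems, but potato may behave differently. Even in rose, it is unsettled whether crystals reduce delivery or whether the rachis supplies more than a wick. Sugar that arrives may also produce no response.

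So I need a tracer whichever way I feed. About 3% of the sucrose will be ¹³C-sucrose, and on days four and eight I'll compare stem enrichment with that of plants receiving water by the same route. To claim import into tubers, I'll have to sample those too. I'll order the label, start the wick pilot, and withhold any negative conclusion until delivery is confirmed.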